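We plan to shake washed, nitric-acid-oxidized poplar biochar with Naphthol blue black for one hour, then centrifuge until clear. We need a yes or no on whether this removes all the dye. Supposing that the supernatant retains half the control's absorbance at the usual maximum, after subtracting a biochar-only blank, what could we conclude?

Your supernatant may hold substances that the control lacks, and these can mask a target. In seawater extracts, negatively charged surfactants hide positively charged ones from color tests, probably by pairing with them. Your char may well shed material that apparently binds dye and moves its band about 35 nm, probably making removal look better than it is.

For that to mislead you, though, your decision would have to rest on the amount of lost signal. Yours rests on the signal that remains. With the leachate's own color subtracted, substantial absorbance means that dye is still in the liquid, whether free or bound.

You could answer no without further controls. Report that this dose and contact time leave dye in solution.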